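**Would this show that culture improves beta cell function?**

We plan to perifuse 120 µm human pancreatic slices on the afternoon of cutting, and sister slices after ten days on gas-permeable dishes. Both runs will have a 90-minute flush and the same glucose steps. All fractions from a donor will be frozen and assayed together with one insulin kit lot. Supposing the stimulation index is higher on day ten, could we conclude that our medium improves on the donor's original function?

**Best answer**

Assay drift is the obvious objection, but running the fractions together takes care of it.

What concerns me is that your reference is measured just after a severe manipulation, and your endpoint isn't. When handling depresses cells more on one side of a comparison, the ratio contains that difference. Certain fragile yeast mutants, for instance, die during dilution in saline, probably from osmotic shock. Dividing treated by untreated colony counts removes that loss only if both groups suffer equally.

Your unequal loss comes from slicing, and it falls on the denominator. Day ten could come out ahead even if the medium improved nothing, or allowed some decline. So no, that conclusion wouldn't follow.

Cutting suppresses glucose-stimulated secretion for a while, probably as a stress response, and preincubation and flushing don't appear to undo it. There is no correction factor, so move the reference run to about 24 hours after cutting. Until then, keep those slices well oxygenated on your gas-permeable dishes at 30 °C, changing the medium every 8–12 hours. Compare day ten with this rested baseline within each donor, and inspect absolute secretion too, since a fall in basal leakage also raises the index.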